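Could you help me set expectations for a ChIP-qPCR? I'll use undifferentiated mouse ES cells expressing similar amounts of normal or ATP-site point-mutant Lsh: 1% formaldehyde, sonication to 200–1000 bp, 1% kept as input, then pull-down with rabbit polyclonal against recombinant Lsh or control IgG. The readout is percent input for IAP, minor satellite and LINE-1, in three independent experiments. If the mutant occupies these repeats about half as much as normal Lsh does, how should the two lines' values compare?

If I imagine this giving the wrong ratio despite clean IgG and consistent inputs, the first step I suspect is antibody recognition. A polyclonal could also bind another chromatin protein on these repeats, and control IgG would never reveal it. That would add a shared signal to both lines and compress the difference. If it contributed a fifth of the normal line's signal above IgG, a true ratio of 0.5 would read as 0.6. To reach 0.8, it would have to contribute 60%. Nothing here suggests that an antibody raised against recombinant Lsh would mostly recover something else, particularly at repeats where Lsh is expected to act. Lsh-null chromatin would measure that floor, but I expect modest compression at most.

The other step those controls can't see is whether the two proteins are captured equally when bound. A single ATP-site substitution should leave nearly all of a polyclonal's epitopes intact, and expression is similar. The mutation could change residence time and therefore formaldehyde capture, but time spent on chromatin is largely the occupancy being measured. Hiding the difference would require about twice the crosslinking per bound mutant molecule, which I have no particular reason to expect.

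High repeat copy number cancels because it appears in both the pull-down and the input. The 1% input needs its Ct reduced by 6.64 cycles to represent the total, equally for both lines.

I would therefore expect the mutant's percent input above IgG to be about half the normal value at IAP, minor satellite and LINE-1, corresponding to roughly one extra cycle after input normalization when background is low. Raw values will be slightly closer together. Purely as an illustration, with IgG at 0.1% and normal Lsh at 1.1%, the mutant should give about 0.6%. Absolute recovery may differ among the repeat families, so I would compare the lines within each one.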